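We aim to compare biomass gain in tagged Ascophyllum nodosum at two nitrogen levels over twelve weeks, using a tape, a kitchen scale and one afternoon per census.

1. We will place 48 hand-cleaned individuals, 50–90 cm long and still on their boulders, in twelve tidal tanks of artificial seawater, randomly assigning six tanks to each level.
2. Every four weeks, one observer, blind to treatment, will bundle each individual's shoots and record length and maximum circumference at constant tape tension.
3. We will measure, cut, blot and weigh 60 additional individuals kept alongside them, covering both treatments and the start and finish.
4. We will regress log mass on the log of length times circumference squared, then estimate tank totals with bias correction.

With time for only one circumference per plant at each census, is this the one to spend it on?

Length times circumference squared is proportional to the volume of a cylinder around the bundled plant, so the girth I want is the one that best reflects how much tissue is there. Ascophyllum rises from narrow bases and carries much of its mass in branches and laterals higher up. A girth near the holdfast would mostly reflect shoot number, while one at a fixed height would cross different parts of a 50 cm and a 90 cm plant. The maximum follows the bulk of the tissue, even if that moves upward with growth.

I do wonder about measurement error, since squaring turns a 3% slip in circumference into about 6% in the index, and this alga grows slowly. But one observer at constant tension should keep compression consistent, and blinding stops the search for the widest point from favoring a treatment. The remaining scatter should partly average out within tanks. A small nitrogen effect could still be missed, though I see no reason another girth would detect it better.

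My more serious worry would be that nitrogen changes the mass packed into a given bundle, or that bladders and receptacles change its shape over twelve weeks. That could mislead if the calibration came only from untreated plants at the outset. Here the 60 weighed plants live alongside the tagged ones and cover both treatments and both ends of the experiment, so a substantial change in the relationship should be visible in data already planned. Hand cleaning deals with epiphytes padding the starting measurements, and using tank totals matches the level at which nitrogen is assigned.

Direct weighing is impractical with the boulders attached, and a second girth would probably repeat much of the information in the first. I am fairly confident this is the best use of the afternoon. Yes, spend it on maximum circumference and go ahead as outlined.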